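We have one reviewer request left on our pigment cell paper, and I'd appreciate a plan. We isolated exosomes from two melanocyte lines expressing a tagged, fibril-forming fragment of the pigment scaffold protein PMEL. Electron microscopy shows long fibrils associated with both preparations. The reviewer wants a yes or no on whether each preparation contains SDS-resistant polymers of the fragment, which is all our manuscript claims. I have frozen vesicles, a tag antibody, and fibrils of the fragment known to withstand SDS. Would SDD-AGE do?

A rushed ordinary western could give you a false no, because boiling can dismantle polymers and surviving ones may never enter the gel. Your proposed SDD-AGE avoids both problems.

I would hesitate if you were using similar smears to claim that the two preparations contain the same range of assemblies. Small oligomers are poorly resolved on agarose, and fragile ones dissolve, so that claim would call for gentle glutaraldehyde treatment before lysis. Your only question is whether polymers withstand SDS. Losing fragile material is part of that test, and cross-linking could create resistance artificially. Go ahead with the standard assay.

1. Thaw the vesicles on ice and estimate their tagged protein by dot blot, so that both lanes receive comparable, readily detectable amounts.
2. Set out your known fibrils as the positive control and a freshly denatured, monomeric sample of the fragment as the negative control. Include vesicles from untagged cells to check antibody specificity.
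3. Pour a 1.5% agarose gel in TAE, adding SDS to 0.1% after melting.
4. Bring every sample to 2% SDS in loading buffer and leave it on the bench for 10 minutes. Do not boil it.
5. Electrophorese at low voltage in TAE plus 0.1% SDS until the dye nears the end, without letting the gel warm.
6. Blot onto nitrocellulose by capillary transfer, block, and detect the tag.
7. Check that the known fibrils give a slow smear and the monomer runs far ahead. Then score each preparation for a specific smear above the monomer, and confirm with an independent isolation.

Where that smear appears, tell the reviewer that the preparation contains polymers resistant to 2% SDS at room temperature. Where it is absent and the controls worked, say that none were detected.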